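Glance at a flat trace of the injury marker KIM-1 from a kidney chip, and you might call the test compound harmless. Yet the cells may be dying. To reach the outflow, the marker must be both made and shed, and some compounds possibly interfere with shedding.

Immunologists face something similar. A T cell can recognise normal tissue and discharge its granules while making almost none of the cytokine TNFα, probably because cytokine production takes stronger stimulation. Judged by TNFα, its receptor looks safe. In both cases, the event happens but the further step that reports it fails.

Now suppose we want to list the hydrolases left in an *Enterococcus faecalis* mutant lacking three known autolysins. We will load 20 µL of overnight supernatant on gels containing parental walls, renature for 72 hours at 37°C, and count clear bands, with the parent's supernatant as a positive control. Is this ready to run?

Ask what stands between the event and its report, because anything that stalls there gets counted as nothing. Here, bond cleavage corresponds to injury or recognition, and loss of wall from the gel corresponds to the marker. Our control shows only that powerful autolysins get all the way. A weaker enzyme probably leaves the heavily cross-linked mesh standing, so our list may come out short.

Indeed, in this species an enzyme can give no band on parental walls yet show on autoclaved cells with fewer cross-links. So before running, add the Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative, which lacks class A penicillin-binding proteins, as a substrate. Keep the same background, because another strain's walls may barely be digested. Harvest at an OD600 near 0.3, wash and autoclave. Acid-strip only half, since removing wall polymers can either boost or abolish digestion. Cast the halves separately at about 0.2% weight/volume, and prepare parental cells identically for comparison.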